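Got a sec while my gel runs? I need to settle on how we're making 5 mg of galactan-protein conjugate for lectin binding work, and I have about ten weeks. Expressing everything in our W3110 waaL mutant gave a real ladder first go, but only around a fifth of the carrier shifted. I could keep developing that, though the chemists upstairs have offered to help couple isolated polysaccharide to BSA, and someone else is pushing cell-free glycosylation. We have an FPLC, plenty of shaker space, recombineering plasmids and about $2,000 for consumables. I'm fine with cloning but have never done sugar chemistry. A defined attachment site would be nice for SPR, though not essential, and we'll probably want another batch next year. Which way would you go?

I'd stay with W3110, and start deleting wbbH through wbbL now. These leftover O-antigen genes can suppress glycosylation even without waaL, and with PglL and Klebsiella O2 galactan, removing them can raise yield severalfold. Other pairings may not benefit, so keep your current strain going.

A ladder on the first attempt means the hard part works, and you get a defined site plus a frozen strain for next year. Even 20% can be enough: at 10 mg/L total carrier and 50% recovery, 5 mg of conjugate, counted as protein, takes five litres.

While making the deletion, spend the first two weeks purifying one litre to get your real yield, and confirm that your lectin binds it. Then compare both hosts with identical plasmids and induction, scoring purified conjugate per litre. In the better one, compare 25 and 30°C overnight in Terrific Broth at two or three carrier induction levels. If needed, use weeks three to five for one cloning round, putting the acceptor site on a flexible terminal linker.

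Then grow 5 to 15 litres, or less if the new yield allows, and run affinity capture followed by anion exchange or size exclusion to remove unmodified carrier. Save that carrier as your SPR reference, and check for LPS carryover, which can confuse lectin results. Your budget should cover this.

Talk to the chemists now, and switch at week five if you're still below about 0.3 mg of purified conjugate per litre. Their route is also better if you want high valency, and the parent strain carrying your cluster can supply the polysaccharide, though attachment to BSA will be heterogeneous. Cell-free is good for screening acceptors, but setting it up for 5 mg would strain both your time and money.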